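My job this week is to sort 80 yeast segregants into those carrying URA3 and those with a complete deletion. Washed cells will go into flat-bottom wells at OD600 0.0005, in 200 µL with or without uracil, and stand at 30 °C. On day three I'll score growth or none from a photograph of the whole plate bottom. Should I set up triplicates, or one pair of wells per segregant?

So few cells, left undisturbed, won't cover the floor evenly at first. Each will sink and found its own microcolony. With a reader sampling part of the well, colony placement would make replicate curves diverge, and I'd want a lawn, seeded near 0.01, before comparing rates.

I may well get those colonies here. But I'm only asking whether growth occurs, and the photograph shows the entire floor. A URA3 strain is positive whether it grows as speckles or as a sheet, and a deletion strain can produce neither without uracil. No rearrangement of cells turns one answer into the other.

Triplicates would buy precision that I won't use. I'll set up one pair per segregant at the planned density, with the uracil well as the usual viability control.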